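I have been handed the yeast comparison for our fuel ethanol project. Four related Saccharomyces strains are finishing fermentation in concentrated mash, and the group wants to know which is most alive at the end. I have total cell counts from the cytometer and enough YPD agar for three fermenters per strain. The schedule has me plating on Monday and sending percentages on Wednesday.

A Wednesday report could label a slowly recovering yeast as a dying one. These cells have been sitting in their own ethanol, and injured survivors may wait days before dividing. Related strains need not wait equally long, so my emptiest plates might belong to the best survivor. Three agreeing fermenters would not reassure me, since all three would share the delay.

I will keep several dilutions and treat Wednesday's numbers as provisional. After dotting each colony on the plate base, I will keep the agar from drying and look for newcomers daily. I can finish once all four strains have added nothing for two days running. Then I will use plates with about 30–300 colonies to calculate CFU/mL and divide by the cytometer count. The days each strain needed get their own column.

I should allow at least five days. That figure rests on limited E. coli evidence, and yeast may take longer, so my own daily tallies must settle it. I will warn the group today that the percentages are coming next week.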